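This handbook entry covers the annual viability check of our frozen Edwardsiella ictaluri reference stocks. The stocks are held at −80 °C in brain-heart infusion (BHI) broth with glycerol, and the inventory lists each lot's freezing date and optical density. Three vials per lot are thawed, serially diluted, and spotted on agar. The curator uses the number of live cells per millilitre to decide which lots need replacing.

Use BHI agar containing 100 U/mL catalase for all stock counts. On the unsupplemented agar, this species may grow in patches and fail to form single colonies, so a sound lot could be discarded. Peroxide in the medium is thought to stop cells that have too few neighbours to help remove it.

1. Calculate the bovine liver catalase required from the label, because activity varies between lots. Milligrams per litre equal 100,000 divided by U/mg, so a 4,000 U/mg product calls for 25 mg.
2. Dissolve the powder just before use and sterilize it by filtration, since autoclaving would destroy its activity.
3. Bring autoclaved agar down to 45–50 °C, stir in the enzyme gently, and pour without delay to limit heat damage.
4. Keep plates chilled and away from light, which can generate peroxide.
5. Before checking a new strain, spot the same dilutions with and without catalase. The recipe derives from observation of a single strain, without dose testing or proof of the cause. Matching counts of well-spaced colonies mean that your strain can do without it.
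6. Look for about a tenth as many colonies at each successive dilution. A patch followed by a blank spot suggests that lone cells are failing. If supplemented plates show this, test the enzyme for bubbling in hydrogen peroxide and remake them.
7. Spot tenfold dilutions from all three vials on one agar batch, so that plate differences are not mistaken for storage losses.
8. Hold plates at 30 °C. They may be readable next morning, but look again at 48 hours to establish when numbers stop rising.
9. Score only distinct colonies, because a patch represents an unknown number of cells. Report CFU/mL as average colonies per spot × dilution factor ÷ millilitres spotted.
10. If contamination makes selective agar necessary, supplement that too and verify its recovery against nonselective catalase plates. A plain BHI reference could conceal poor recovery on both media.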